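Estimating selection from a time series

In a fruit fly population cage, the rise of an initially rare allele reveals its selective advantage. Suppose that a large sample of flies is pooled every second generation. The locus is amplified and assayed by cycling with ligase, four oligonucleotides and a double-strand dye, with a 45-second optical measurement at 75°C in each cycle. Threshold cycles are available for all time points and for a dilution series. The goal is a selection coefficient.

Under simple genic selection, the slope of ln[p/(1 − p)] against generation approximates the coefficient, where p is allele frequency. Fitting the existing values risks underestimating it, because assay background lifts the earliest points and flattens the line.

Attend first to the optical step. Heating beyond the probes' predicted Tms apparently fails to stop ligation, and wrongly joined probes become templates. Prolonging this step by ten seconds can approximately triple the lowest measurable frequency, with no warning from amplification efficiency.

1. Programme the briefest measurement that gives dependable readings, perhaps 15–30 seconds.
2. Make one probe on each strand melt at 65–67°C and its partner at 69–70°C, with the product at least 10°C higher.
3. Calibrate with Ct = a + b × log10(p), alongside about 25 samples lacking the allele. Their mean Ct, m, and standard deviation, s, set the quantification limit at 10^((m − 10s − a)/b).
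4. Repeat this for each candidate duration, since the benefit is not established across loci.
5. Reassay the series under the best setting, and fit the slope over the generations in which frequencies consistently exceed the limit.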